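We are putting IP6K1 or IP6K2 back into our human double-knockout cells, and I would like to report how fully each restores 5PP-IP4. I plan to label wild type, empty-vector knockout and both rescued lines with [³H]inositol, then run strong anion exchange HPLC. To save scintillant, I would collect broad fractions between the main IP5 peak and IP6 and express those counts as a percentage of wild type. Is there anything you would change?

Spend the extra scintillant, because that stretch holds two peaks that respond in opposite ways. The first, I(2,3,4,5,6)P5 or its enantiomer I(1,2,4,5,6)P5, grows without IP6Ks. The second, where 5PP-IP4 runs, can lose most of its counts, even with no treatment to block turnover. Broad fractions could make a successful rescue look like no change. Run standards for both and cut finely enough to total each separately.

Then set your zero properly. An unidentified remnant persists under the second peak, so a plain percentage of wild type would credit even empty vector with some rescue. Make sure IP6K3, IP7 and IP8 are undetectable in the empty-vector cells. If so, the remnant alone is not evidence of leftover kinase.

Label all four lines together, divide the second peak by lipid counts, and calculate percent rescue as 100 × (rescued − empty vector)/(wild type − empty vector). Do this in at least three experiments.

The formula treats the remnant as equal in every line, which has not been shown. This behavior is also known from just one cell line and separation method, so first check that your wild type sits well above empty vector.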